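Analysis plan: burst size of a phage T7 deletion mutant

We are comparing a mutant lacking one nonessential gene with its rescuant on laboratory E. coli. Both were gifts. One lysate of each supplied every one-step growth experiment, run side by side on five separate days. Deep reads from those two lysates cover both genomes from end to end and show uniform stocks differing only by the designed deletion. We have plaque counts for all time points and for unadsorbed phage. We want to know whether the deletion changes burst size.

A mutant and rescuant can mislead when only the target locus has been checked, because they may carry different mutations elsewhere. Here the very lysates used in the assays have already been compared across their genomes, and only the deletion separates them. No further sequencing or rebuilding is needed, and we will use the ordinary paired analysis.

1. Convert counts to titres by dividing the number of plaques by the product of the plated volume in millilitres and the dilution, expressed as a fraction. Apply the same countable range to both phages.
2. Plot titre against time on a logarithmic axis for each phage and day. Identify the baseline before lysis and the plateau after the first rise.
3. Estimate the concentration of infected cells by subtracting unadsorbed phage from the baseline titre, with both expressed at the same culture dilution.
4. Calculate burst size as the plateau titre minus unadsorbed phage, all divided by the concentration of infected cells.
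5. For each day, take the natural logarithm of the mutant's burst size divided by the rescuant's. Average duplicate plates beforehand, because the day is the unit of replication.
6. Calculate the mean and standard deviation of the five log ratios. The standard error is the standard deviation divided by the square root of five, and the 95% confidence interval is the mean plus or minus 2.776 standard errors.
7. Exponentiate the mean and its limits, and report this ratio alongside the daily values.

If the interval excludes one, we will conclude that the deletion changes burst size under these conditions. If it includes one, we will report the range of effects still compatible with the data. The conclusion will refer to the deletion, since removing that stretch of DNA may also affect overlapping or neighbouring genes.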